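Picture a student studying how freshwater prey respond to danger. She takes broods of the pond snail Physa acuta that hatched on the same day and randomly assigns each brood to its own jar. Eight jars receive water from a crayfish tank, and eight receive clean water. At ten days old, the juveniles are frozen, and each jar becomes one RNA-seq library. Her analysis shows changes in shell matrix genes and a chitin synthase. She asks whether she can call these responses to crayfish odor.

Now, timed broods, predator odor and chitin synthase may remind you of a difficulty with Daphnia. Late in an instar, broods of identical age can be at different distances from their next molt. When the exposed ones trail behind, ordinary premolt genes masquerade as cue responses. There you would measure kkv and nvd1, compare within molt sub-stages, and put phase in the model.

But look at her animal. A snail enlarges its shell by adding material at the edge, and it never sheds an exoskeleton. It has no instars and no premolt period. Molluscs use chitin in the shell and radula, so finding a chitin synthase on her list is no sign of a hidden molt cycle. Adjusting for that gene could even erase part of the response she set out to find.

So her conventional analysis stands. She treats the jar as the replicate, checks library quality and batch, fits a count model with `~ treatment`, and corrects for multiple testing. She can then report the significant genes as responding to the crayfish water.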